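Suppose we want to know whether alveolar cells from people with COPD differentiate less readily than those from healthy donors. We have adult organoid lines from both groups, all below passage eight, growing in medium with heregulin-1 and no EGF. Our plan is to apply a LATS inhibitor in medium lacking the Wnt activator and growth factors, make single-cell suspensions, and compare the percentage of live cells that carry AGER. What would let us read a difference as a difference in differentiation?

First, put the inhibitor into complete expansion medium. AGER induction does not require withdrawal, which stunts growth and is very likely what makes the organoids unhealthy. Expand for 10 days, treat for 7, and feed every 2–4 days. Stain a spare dome from each line to confirm that it responds.

Now remember that your percentage describes only the cells that survive harvesting. Treated organoids become compact in either medium and can need half an hour of digestion, which may cost you the most mature cells. Inspect every 4 minutes and quench when most cells are single. For each donor, record viability and live AGER-positive cells per dome, and stain intact sister domes.

The cultures will be mixed and the recovered cells mostly transitional, so this measures AGER induction rather than full type 1 maturity.

If the suspensions match the intact domes, compare the groups by flow. If AGER-positive cells are scarcer after digestion, uneven recovery could imitate a disease effect, and you should base the comparison on the intact domes.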